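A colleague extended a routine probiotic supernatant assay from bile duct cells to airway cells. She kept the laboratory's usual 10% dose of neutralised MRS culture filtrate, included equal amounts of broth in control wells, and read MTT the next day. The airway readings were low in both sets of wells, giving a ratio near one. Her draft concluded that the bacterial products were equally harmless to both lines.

Such ratios appear when broth has already flattened both readings, so they cannot establish harmlessness. About 3% MRS can halve the airway line BEAS-2B's signal in 24 hours, while biliary H69 needs some ten times more. These guides are tentative, so she should measure her own lines' tolerance, serially halving pH-matched broth and filtrate from 4% to 0.0625%. She should then recalculate the filtrate-to-broth ratios only at shared doses where broth leaves both lines around 90% viable, even if that means going well below 1%.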